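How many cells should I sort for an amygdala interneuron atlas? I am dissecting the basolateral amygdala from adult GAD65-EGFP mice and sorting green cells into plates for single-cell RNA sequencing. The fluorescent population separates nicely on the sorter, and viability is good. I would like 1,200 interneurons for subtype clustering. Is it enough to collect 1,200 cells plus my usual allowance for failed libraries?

You will probably need about 1,800, plus that allowance. This line mostly marks interneurons in cortex, but in the basolateral amygdala something like one green cell in three seems to be a glutamatergic principal neuron. Those cells are themselves fluorescent, so a cleaner sort will not get rid of them.

That fraction rests on thin antibody evidence, so get your own before ordering plates. Stain sections from several mice for CaMKII together with interneuron markers, ideally backed by Slc17a7 and Gad1 in situ hybridization. Divide the green cells carrying the excitatory marker by all green cells examined to get p, then sort at least 1,200/(1 − p).

After sequencing, assign classes before looking for subtypes. Slc17a7 marks the principal neurons, whereas Gad1, Gad2 and Slc32a1 mark the cells that belong in your atlas. Expect a big excitatory cluster, and do not write it off as carryover. Dissociation and gating will shift its size, but if it is nearly absent when your sections predict otherwise, check for wrong annotations or selective cell loss.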